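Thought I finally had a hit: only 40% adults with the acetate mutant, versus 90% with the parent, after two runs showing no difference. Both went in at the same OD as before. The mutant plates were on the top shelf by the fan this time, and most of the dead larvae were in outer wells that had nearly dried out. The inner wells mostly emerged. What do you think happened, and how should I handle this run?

This is almost certainly evaporation, and I wouldn't count it as a hit. The deaths followed the drying wells, the inner wells mostly emerged, and two earlier runs showed no difference. Airflow from the fan would dry the edges first, concentrating food and waste and eventually stranding the larvae. The top shelf may also have been warmer.

Keep the data, but record the run as a technical failure and exclude the whole comparison, parent included. Photograph the plates and map deaths against remaining volume before discarding them. Comparing inner wells between strains is a useful informal check, but it can't rescue the run because strain and shelf are still confounded.

For the repeat, I would do the following:

- Put both strains on every plate in a balanced, randomised layout, with a few uninoculated wells to reveal cross-contamination.
- Fill the outer wells with sterile water and use only the inner ones. A 24-well plate then holds just eight larvae, so allow extra plates.
- Keep the plates in a loosely lidded box with a dish of sterile water, on a middle shelf away from the fan, and rotate them daily. Avoid airtight seals, since larvae and bacteria need oxygen.
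- Mark the starting level and top up with sterile water if it falls by more than about 10%. Decide beforehand how much loss disqualifies a well.
- Plate the inocula to confirm that matched OD gave similar live counts, and score pupation daily, since a real effect could appear as a delay.

To confirm the cause cheaply, leave a water-filled plate in each shelf position for two or three days with a thermometer, and compare weight loss. This also shows which shelves are safe to use.

If the mutant does worse in full wells with position balanced, repeat with fresh cultures and then complement it. If it matches the parent again, you have three sound runs showing no detectable effect at this dose on this diet. If these are mosquito larvae given around 10^8 CFU per mL, also try both strains at about 10^3 before moving on, checking that the parent still supports development and the mutant grows and colonises normally. A heavy inoculum can hide a metabolic defect, probably by supplying ready-made nutrients, though that may not apply to acetate.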